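When does a dependable rule stop being dependable? Software trained to fold pairs of related but different RNAs can invent extra base pairs when handed two identical copies. It probably takes their perfect agreement as evidence of structure, as agreement was during training.

Chemists meet something similar in molecular shuttles, where a ring slides along a thread. A spectral signal that reports the move shifts the opposite way when the ring carries a large pigment, probably because the molecule folds. Both rules expect newcomers to resemble old acquaintances.

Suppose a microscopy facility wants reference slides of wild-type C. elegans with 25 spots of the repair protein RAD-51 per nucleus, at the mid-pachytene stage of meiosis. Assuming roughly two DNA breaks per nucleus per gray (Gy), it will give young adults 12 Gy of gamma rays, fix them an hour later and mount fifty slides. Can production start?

Again a rule has left home with its assumptions intact. This one grew out of genetic crossovers and mammalian cells, and worm spots are the newcomer. The slides could hold half the intended number, making good microscopes look insensitive.

For reasons still unknown, each Gy can add only about 0.7 spots, a third of the forecast. Doses should come from spot counts, roughly 12 at 10 Gy and 25 at 30 Gy. Because results vary between laboratories, the facility should first count its own at 0, 10, 20, 30 and 45 Gy. It should expect to settle near 30, and avoid 60 or more, which can rearrange spots along chromosomes.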